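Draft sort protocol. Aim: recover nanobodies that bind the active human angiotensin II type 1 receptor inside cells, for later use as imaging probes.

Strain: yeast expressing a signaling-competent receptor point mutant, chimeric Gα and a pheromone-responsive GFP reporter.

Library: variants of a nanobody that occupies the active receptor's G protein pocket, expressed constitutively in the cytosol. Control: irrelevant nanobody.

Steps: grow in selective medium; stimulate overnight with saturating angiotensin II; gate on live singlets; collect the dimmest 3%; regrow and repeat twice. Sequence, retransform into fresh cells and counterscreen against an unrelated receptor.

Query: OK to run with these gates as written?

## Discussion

The goal is binding to active receptor, while the sorter sees only low GFP. The gate therefore assumes that a nanobody in the G protein pocket lowers signaling in this yeast strain.

Cells can be dim for dull reasons, including death, plasmid loss and pathway mutations. Live gating and selective medium reduce the first two, and retransformation removes host mutants, although they could waste sorting capacity. The unrelated receptor should expose nanobodies that inhibit the shared pathway. So false hits are reasonably well handled, but none of this tells me whether real binders enter the gate.

Competition with Gα suggests that they should. However, a nanobody that binds the active conformation also stabilizes it, and human receptors often fold and traffic poorly in yeast. A binder present throughout receptor synthesis could increase the functional receptor pool. If it exchanges quickly enough for Gα to take turns, signaling could stay level or even rise. Saturating agonist overnight makes matters worse, because a small unblocked fraction of receptors may fill the cell with stable GFP. Useful imaging probes, which ideally disturb signaling little, could be especially easy to miss.

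Would the irrelevant nanobody reveal this? It only shows where nonbinders lie. There will always be a dimmest 3%, so three rounds could proceed smoothly while discarding the binders. I can't predict the direction of the effect confidently, and the protocol never measures it.

I would not run these gates as written. First I would compare the parent nanobody with the irrelevant one in this exact strain, across an angiotensin II titration that includes no agonist, at early and overnight readings. If the parent is clearly dimmer, the dim gate can go ahead at the condition giving the best separation. If it is brighter, I would sort bright cells, and if it is indistinguishable, this reporter cannot support the selection.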